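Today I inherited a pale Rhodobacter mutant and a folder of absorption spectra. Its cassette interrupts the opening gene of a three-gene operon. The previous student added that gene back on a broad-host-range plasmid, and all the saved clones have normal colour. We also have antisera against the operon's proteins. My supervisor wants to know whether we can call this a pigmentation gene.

What else might that plasmid have restored? By crossing into the matching chromosomal sequence, it could revive silenced neighbours, possibly in all the clones. That mechanism is unconfirmed, but colour alone cannot exclude it.

I'll take fresh spectra and blot both downstream proteins from the same cultures of parent, mutant, vector control and rescued strains. Junction PCR will test integration, and primers beyond the cloned fragment will test repair. Normal colour without those proteins means this gene is enough. If they reappear, I cannot yet say which gene restored pigment.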